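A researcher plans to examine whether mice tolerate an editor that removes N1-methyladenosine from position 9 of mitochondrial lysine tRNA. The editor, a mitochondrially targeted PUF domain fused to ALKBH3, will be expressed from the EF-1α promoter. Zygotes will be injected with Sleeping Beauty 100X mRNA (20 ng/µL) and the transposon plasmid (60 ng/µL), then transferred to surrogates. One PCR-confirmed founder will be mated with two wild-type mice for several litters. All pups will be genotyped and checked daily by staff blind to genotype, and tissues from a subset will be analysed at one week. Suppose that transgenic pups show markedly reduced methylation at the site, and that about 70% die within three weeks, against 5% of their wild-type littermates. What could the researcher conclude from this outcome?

We have 70% mortality against 5% in littermates sharing the same parents and cages, so something inherited with the transgene is harmful. Could it be the insertion itself? With one founder we should ask, but these pups have a wild-type parent, so each insertion leaves an intact copy of the affected locus. We would need a dominant effect severe enough to kill most carriers before weaning. Sleeping Beauty usually lands between genes or in introns, and very few genes are that sensitive to losing one copy. If the founder carries several unlinked insertions, they will segregate, making it harder for one bad site to explain so many deaths. The founder's own survival is unsurprising, since founders are often mosaic.

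By comparison, the editor has a direct route to harm. Methylation at position 9 helps mitochondrial lysine tRNA fold correctly, and we see it markedly reduced. Impaired mitochondrial translation could readily kill growing pups.

We should still ask whether PUF binding, off-target demethylation or heavy mitochondrial import contributes. Those are credible, but each would still be toxicity of the editor, so they limit the mechanism we can claim without changing the answer on tolerance.

The researcher can reasonably conclude that the editor works in vivo and is poorly tolerated when broadly expressed in this line, causing substantial death before weaning. An insertion effect is unlikely, and a second line would effectively exclude it. Loss of this methyl group is the leading explanation, though establishing that specifically would take expression-matched inactive and non-targeting editors.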